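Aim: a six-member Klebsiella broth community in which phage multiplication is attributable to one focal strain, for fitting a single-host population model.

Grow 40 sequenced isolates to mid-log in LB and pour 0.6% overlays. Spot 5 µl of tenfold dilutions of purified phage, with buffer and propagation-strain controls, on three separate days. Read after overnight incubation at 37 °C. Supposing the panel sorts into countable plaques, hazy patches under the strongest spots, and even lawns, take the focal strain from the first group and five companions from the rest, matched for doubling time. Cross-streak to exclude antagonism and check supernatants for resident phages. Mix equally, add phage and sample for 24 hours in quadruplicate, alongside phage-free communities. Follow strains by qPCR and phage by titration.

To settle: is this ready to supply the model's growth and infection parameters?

The companions are chosen on agar but must behave in broth, so I want to compare the phage doses they meet. Roughly, 5 µl of a stock at ten billion per millilitre puts fifty million particles on perhaps half a million cells. A hazy patch at that dose could reflect capsule digestion, killing without replication, or inefficient productive infection. The spots cannot distinguish these.

In broth, lysis of ten million focal cells per millilitre with a burst of roughly one hundred gives a billion phage per millilitre, potentially within an hour or two. Companions could then face tens of particles per cell, approaching the conditions that produced haze. A strain yielding too few progeny, too slowly, to plaque before the lawn matures could still release phage in a mixed liquid culture. Even a strain giving an even lawn could adsorb phage, and five companions binding as well as the host would capture about five sixths of the early particles. Total titres would assign all of this to the focal strain, and the model might still fit well.

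Antagonism and resident phages worry me less because both are screened, and the phage-free communities capture ordinary competition. Matching doubling times also limits early takeover.

The time course is another matter. LB cultures reach stationary phase within several hours, and resistant capsule mutants, at perhaps one per million cells, could dominate the focal population well before 24 hours. Meanwhile, qPCR will keep counting DNA from lysed cells, masking the early decline.

I think the risk of biased parameters is substantial, so I would make two changes. First, test each companion alone in broth at starting and peak phage concentrations, against cell-free and focal controls, keeping only those showing no phage increase, appreciable adsorption or growth suppression. Second, fit only the early period before nutrient limitation and resistant regrowth, sampling it closely and removing free and dead-cell DNA before qPCR. I would then be reasonably confident.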